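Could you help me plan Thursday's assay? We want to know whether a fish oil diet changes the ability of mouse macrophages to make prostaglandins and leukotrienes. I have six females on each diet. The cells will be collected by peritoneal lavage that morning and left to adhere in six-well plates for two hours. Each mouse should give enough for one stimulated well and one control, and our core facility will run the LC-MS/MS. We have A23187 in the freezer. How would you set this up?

Go ahead with A23187. I would hesitate if you were growing macrophages from bone marrow with M-CSF and then polarising them. Those cells can respond weakly to a short ionophore pulse, and sterile-filtered Staphylococcus aureus-conditioned medium (1% v/v, 3 hours) is the better single stimulus for their COX and LOX products. Yours come straight from the peritoneum, and ionophore is an effective trigger in peritoneal macrophages.

1. Rinse away unattached cells and add 1.5 mL PBS containing 1 mM calcium chloride per well. The ionophore needs that calcium to carry into the cells.
2. Add A23187 to 2.5 µM in one well from each mouse, and give its partner the same amount of solvent. Include a well with buffer and ionophore but no cells.
3. Incubate for 15 minutes at 37 °C. Alternate between diets and stagger the additions so that every well gets the same exposure.
4. Move each supernatant into 3 mL ice-cold methanol containing deuterated standards.
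5. Check the viability of the remaining cells, then measure their protein.
6. Keep the methanol mixtures at −20 °C for more than 2 hours. Centrifuge, acidify and extract on C18 before sending them to the core.
7. Express each product class per unit of protein, and divide the stimulated value by the solvent value to confirm induction. Then compare diets, with the mouse as the replicate.

Laboratories have had mixed results with these stimuli, so try a spare pair of wells beforehand if you can. Prostaglandins and leukotrienes should rise clearly above the solvent control, and the cell-free well should be clean. If the response is small or cells detach, adjust the dose and time. Nothing in your design calls for a bacterial stimulus.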